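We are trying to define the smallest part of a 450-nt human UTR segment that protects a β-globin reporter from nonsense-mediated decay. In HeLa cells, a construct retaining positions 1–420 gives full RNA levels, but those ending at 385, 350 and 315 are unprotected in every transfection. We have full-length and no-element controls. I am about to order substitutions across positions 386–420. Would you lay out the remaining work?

The standard practice is to trim until protection disappears and call the last piece removed essential, but each cut also changes what is left behind. A remnant of a dispensable structure may mispair with the core. Adjacent cuts can share that defect, and replicates will faithfully repeat it. Your boundary could be off by an entire domain, so hold the order.

1. Predict or probe the secondary structure and choose cuts that remove complete domains. Simply landing in an unpaired stretch is not enough.

2. Continue well past 315. This matters most. Put several endpoints 5–10 nt apart just beyond each domain's inner edge, or every 20–25 nt across the segment if the fold is uncertain.

3. Compute retained activity as (construct − no element)/(full length − no element), and derive a cutoff from control variability. Protection shows that the missing sequence is dispensable in this reporter. Lack of protection is ambiguous.

4. Assign the provisional boundary from the shortest reproducibly protected construct, ideally with protected neighbors, even if longer ones fail. Finish only when deeper cuts, including removal of the next whole domain, stay inactive.

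5. Map the 5′ side likewise and combine the trims, since the ends may be redundant. Inhibit the decay pathway, for example by depleting UPF1. Unprotected RNA should rise while protected RNA stays unchanged.

6. Now mutate the core. Compare internal deletions with equal-length scrambled replacements, and with deletions whose length is restored at either end. Rescue suggests a length or spacing requirement.

7. Try both the core and the full segment at another position. Keep flanking sequence when moving the element, as the core alone may fail there.

Evidence for recovery after deeper cuts is limited, and junction or spacing effects could explain it as well as misfolding. If protection never reappears, your present boundary holds.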